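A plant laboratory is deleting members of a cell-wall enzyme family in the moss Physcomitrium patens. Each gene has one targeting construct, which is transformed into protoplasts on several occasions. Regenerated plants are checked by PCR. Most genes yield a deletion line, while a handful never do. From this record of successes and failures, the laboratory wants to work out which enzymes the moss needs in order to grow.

Suppose a fraction p of genes is essential and always fails. Dispensable genes fail at rate f, contributing another (1 − p)f. Repetition cannot eliminate this term, because faulty constructs stay faulty. Dividing essential failures by all failures gives:

P(essential | failure) = p / [p + (1 − p)f].

Most failures are therefore dispensable whenever (1 − p)f exceeds p, which happens readily in redundant families. Estimate f using known dispensable moss genes, and report each failure as undetermined until a verified knockout or conditional inactivation decides it.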